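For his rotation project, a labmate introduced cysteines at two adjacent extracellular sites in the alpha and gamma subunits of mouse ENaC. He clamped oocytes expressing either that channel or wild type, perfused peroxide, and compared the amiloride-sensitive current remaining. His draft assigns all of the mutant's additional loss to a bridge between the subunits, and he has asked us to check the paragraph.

The draft risks overstating the bridge's effect, because peroxide can suppress ENaC through just one engineered cysteine. He should record both single mutants, looking for excess loss that DTT cannot restore. With R as the fraction of current remaining, his approximate reference becomes R_single1 × R_single2 / R_wildtype. He should also pulse fresh oocytes of all four constructs with 1 µM copper sulfate for about 40 seconds, wash, and confirm reversal in 10 mM DTT. If copper inhibits the double mutant and disturbs the controls less, he should report that estimate. Those controls matter because the recipe comes from only one pair.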